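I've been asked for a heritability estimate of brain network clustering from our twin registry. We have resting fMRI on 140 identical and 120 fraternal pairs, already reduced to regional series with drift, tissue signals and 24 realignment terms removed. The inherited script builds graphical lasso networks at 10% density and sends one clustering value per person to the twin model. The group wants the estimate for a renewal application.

Each of these series records neural activity plus whatever head movement did to the image, often across the whole brain at once. Some artifact survives cleaning. If identical twins also fidget more alike, I could end up reporting inherited restlessness.

Our 10% sits within the roughly 5–25% range where graphical lasso metrics follow motion; only denser graphs largely escape. I'm tempted to give the script the global signal as another column, but that leaves the motion relationship intact. To weaken it, I have to subtract first.

So I'll fit x = a + b·g + e for every region, where g is the global signal, and build density-matched networks from e. I'll retain the original networks too, since this subtraction can distort real differences. Support for the approach is narrow, so I'll compare clustering's correlation with mean displacement between versions, bootstrapping whole twin pairs.

Both twin models will include mean displacement and each person's average pairwise correlation as covariates. That could remove real genetic variance shared with movement, which the application should say.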